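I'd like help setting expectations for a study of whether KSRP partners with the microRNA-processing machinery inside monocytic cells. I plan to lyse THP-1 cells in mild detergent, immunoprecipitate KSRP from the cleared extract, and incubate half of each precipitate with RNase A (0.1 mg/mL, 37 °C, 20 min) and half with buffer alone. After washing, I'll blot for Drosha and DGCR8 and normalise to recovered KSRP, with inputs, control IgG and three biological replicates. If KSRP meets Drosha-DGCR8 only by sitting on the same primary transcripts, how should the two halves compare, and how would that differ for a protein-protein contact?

I picture KSRP held on the beads, with Drosha and DGCR8 attached either through RNA or through protein. Cutting an RNA tether lets them wash away, while the buffer half controls for dissociation during the warm incubation.

Could the tether survive? KSRP can bind a hairpin's terminal loop, close to the processing complex, and RNase A prefers exposed single strands. Some shielding is plausible. However, 0.1 mg/mL for 20 minutes at 37 °C is a heavy digestion, and loops become exposed as proteins loosen their grip. Most bridges would have to stay protected throughout to erase the contrast, so I think a residual band is likelier than an unchanged one.

I also wonder about association after lysis. These proteins already share the nucleus, and extraction dilutes them considerably, so I have little reason to expect mixing to create the whole signal. It limits how firmly I could claim an interaction in living cells, but it doesn't alter the logic of comparing halves of one precipitate.

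If shared transcripts are the only link, I expect Drosha and DGCR8 per unit KSRP to fall sharply with RNase, towards IgG levels, while remaining in the buffer half. With a protein-protein contact, both halves should look similar and stay clearly above IgG. A partial drop would suggest a mixture, an RNA-stabilised contact or some shielding. I would read persistence as support for a protein-mediated association, possibly through another partner, and confirm it with a nuclease that also cuts duplex RNA.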